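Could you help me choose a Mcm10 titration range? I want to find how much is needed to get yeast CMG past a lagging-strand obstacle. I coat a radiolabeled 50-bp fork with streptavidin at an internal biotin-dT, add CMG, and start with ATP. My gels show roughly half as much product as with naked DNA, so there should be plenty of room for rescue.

Recheck that deficit before titrating. Protein bound beforehand can halve unwinding, apparently by obstructing loading, so Mcm10 could restore yield without improving bypass.

First, load CMG on naked forks with 0.1 mM ATPγS. Next, bind the obstacle, and only then supply 2.5 mM ATP with excess free biotin. Run your old order and naked DNA alongside.

Switch to traptavidin too, since streptavidin slips off standard biotin-dT in duplexes despite holding on single strands. Verify retention by challenging the duplex with biotin without CMG. Titrate for bypass only if inhibition survives these changes.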